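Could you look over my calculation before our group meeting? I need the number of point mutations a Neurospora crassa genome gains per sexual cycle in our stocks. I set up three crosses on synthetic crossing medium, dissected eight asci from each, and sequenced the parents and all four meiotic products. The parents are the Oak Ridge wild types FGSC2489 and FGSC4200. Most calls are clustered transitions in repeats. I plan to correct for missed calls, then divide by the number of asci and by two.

Most mutations in a Neurospora cross come from repeat-induced point mutation (RIP), which acts in each parental nucleus before the two fuse. Dividing by two therefore misleads when one parent is deficient. That happens with Mauriceville (FGSC2225), a natural rid mutant that gains only a few mutations per cycle even while its partner gains over a hundred. Such a genome must be reported separately and is a poor host for duplications you want mutated.

Both your parents are Oak Ridge wild types, whose proficiency is well established, so your average is appropriate. Go ahead as planned.

1. Count each new mutation segregating 2:2 once per ascus, and list any 3:1 mutations separately.
2. Sort the counts into duplicates, their 400 bp flanks and the remainder. Divide each by the fraction of simulated mutations you recover in that class.
3. Add the corrected counts and divide by 48, which is two parental genomes for each of 24 asci.

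Present this as the Oak Ridge rate, with the spread among your crosses, since other proficient backgrounds can differ considerably.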